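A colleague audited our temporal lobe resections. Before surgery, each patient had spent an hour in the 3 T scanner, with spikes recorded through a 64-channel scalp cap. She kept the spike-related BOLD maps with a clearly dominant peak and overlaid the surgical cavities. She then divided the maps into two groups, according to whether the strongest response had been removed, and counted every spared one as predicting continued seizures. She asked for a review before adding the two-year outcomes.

Her grouping is reasonable. It becomes misleading when implanted contacts suppress nearby signal, which may demote the important activation to a weaker cluster. In those recordings, a spared peak with a weaker cluster resected is indeterminate. Her patients wore scalp caps, so that cause is absent. She should keep her two groups and compare Engel I–II with III–IV using Fisher's exact test. Results are mixed across laboratories, so she should also check how often a spared peak preceded poor outcome here, and give a confidence interval.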